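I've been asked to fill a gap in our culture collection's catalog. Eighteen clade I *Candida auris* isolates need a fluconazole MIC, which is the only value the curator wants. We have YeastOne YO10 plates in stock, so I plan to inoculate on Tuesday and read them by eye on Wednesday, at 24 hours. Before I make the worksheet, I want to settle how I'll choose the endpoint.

Clade I on YeastOne does ring a bell. About a third of *FKS1* wild types turn the whole caspofungin row pink and look resistant when they aren't, and real mutants can give that color too. If I were assessing echinocandins, I'd read those rows at about 50% growth reduction and check whether anidulafungin or micafungin exceeded 0.25 mg/L by color.

But the curator wants fluconazole, so no caspofungin result enters this job. Some other azoles can give misleading all-pink rows, and I'm not reporting those either. For fluconazole, color remains the right endpoint even when every well is pink. Switching to growth would miss more resistance, so borrowing the caspofungin adjustment would make the catalog worse.

My worksheet therefore needs only the isolate number, the control result and one MIC. I'll confirm that the drug-free well is pink, then take the first purple or blue fluconazole well. If the row is pink to the end, I'll enter the MIC as greater than the highest concentration tested.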